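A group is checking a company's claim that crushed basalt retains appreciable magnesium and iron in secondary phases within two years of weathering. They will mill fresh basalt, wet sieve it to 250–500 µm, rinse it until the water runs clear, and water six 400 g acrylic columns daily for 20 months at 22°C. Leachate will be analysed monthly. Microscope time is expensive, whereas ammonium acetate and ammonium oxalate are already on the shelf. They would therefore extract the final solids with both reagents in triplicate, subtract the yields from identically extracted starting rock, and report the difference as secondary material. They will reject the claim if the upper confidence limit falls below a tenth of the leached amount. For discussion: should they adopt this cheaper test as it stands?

The test is sound only if a small difference between final and starting extracts means that little secondary material formed. Replication is not the obstacle, since six columns with triplicate extractions should give a usable confidence interval. Nor is the run seriously short, as 20 months covers most of the claimed period. Acetate will recover exchangeable magnesium, and oxalate will recover poorly crystalline iron phases, both of which are plausible early products.

The subtraction is harder to defend. It assumes that the primary rock contributes equally to both extracts, but acid oxalate also attacks magnetite and, to some extent, olivine and glass. Freshly milled grains carry damaged surfaces and adhering ultrafine particles that are especially soluble. Wet sieving and rinsing remove loose dust, but clear rinse water does not show that this reactive material has gone, whereas 20 months of daily watering is likely to consume much of it. The starting rock could therefore give a larger blank than the weathered rock really has. Iron that dissolves from an oxalate-soluble primary phase and reprecipitates as ferrihydrite would also be counted at both ends, giving no net gain despite real retention.

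Could that error be too small to matter? Nothing in the design bounds it, and the threshold is only a tenth of the leached amount. The easily extracted material may itself supply much of the leached magnesium, so its loss could readily exceed that threshold. Iron barely leaches from aerated, near-neutral columns, making its threshold smaller still. In addition, neither reagent efficiently recovers structural magnesium in clays or iron in well-crystallized oxides. These errors point toward false rejection, and replication would only tighten the interval around a biased value.

The group should not adopt the test as it stands. That it cannot support rejection is a confident judgment, although the actual size of the bias is unknown. They should keep the columns and extractions, but make rejection conditional on electron microscopy with elemental analysis of polished sections of starting and final grains, using a small random sample to estimate how much magnesium and iron any coatings and altered zones could hold.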